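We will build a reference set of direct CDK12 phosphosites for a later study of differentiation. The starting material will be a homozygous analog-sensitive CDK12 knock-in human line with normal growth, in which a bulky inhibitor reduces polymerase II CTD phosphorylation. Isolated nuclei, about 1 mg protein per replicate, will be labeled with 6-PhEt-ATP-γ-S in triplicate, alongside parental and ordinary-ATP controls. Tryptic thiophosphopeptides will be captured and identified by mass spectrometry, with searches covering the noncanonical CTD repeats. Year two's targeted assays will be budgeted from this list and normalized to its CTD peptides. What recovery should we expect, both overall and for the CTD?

Normal growth tells me the engineered CDK12 works with ordinary ATP, and the inhibitor response tells me its pocket admits a bulky inhibitor. Neither shows that it efficiently transfers thiophosphate from 6-PhEt-ATP-γ-S. That requires productive positioning of a different molecule, and kinases generally transfer thiophosphate much more slowly than phosphate. Homozygosity removes competition from wild-type CDK12, but this is still a scarce enzyme at endogenous levels, in nuclei where elongation has largely stopped and many target sites may already be occupied.

One milligram is then little material for a lossy capture. With the usual iodoacetyl chemistry and oxidative release, cysteine-containing peptides stay on the resin. The parental and ATP controls will expose background, and triplicates will test reproducibility, but none of them increases the signal.

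Could the CTD's 52 repeats rescue it? The consensus repeats lack lysine and arginine, so trypsin leaves much of the domain as a fragment too large for routine identification. The distal repeats do have cleavage sites, and the searches cover them, so recovery is possible. However, those peptides are repetitive, their signal is split among phosphorylation states, and lysine modifications can block cleavage. A clear CTD change on a blot therefore need not translate into identifiable captured peptides.

I expect a sparse list, plausibly a handful to a few tens of reproducible sites above the parental background, with few or no CTD peptides. I am fairly confident about low recovery, though the count is a guess, and a missing CTD would not argue against its being a substrate. I would hold off committing year two's budget until one pilot at this scale has gone through to mass spectrometry, and plan normalization around spiked heavy peptide standards instead of recovered CTD peptides.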